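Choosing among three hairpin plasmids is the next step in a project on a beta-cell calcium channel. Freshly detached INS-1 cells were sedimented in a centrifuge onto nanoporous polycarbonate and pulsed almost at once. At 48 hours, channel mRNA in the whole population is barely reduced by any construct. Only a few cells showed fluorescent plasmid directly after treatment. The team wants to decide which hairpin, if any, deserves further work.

The usual approach compares bulk knockdown and discards weak hairpins, but it assumes that spinning and pulsing delivered them. Suppose a fraction p of the assayed cells expresses a hairpin that removes a fraction k of its target. Remaining mRNA is then R = (1 − p) + p(1 − k), so k = (1 − R)/p. With tiny p, even perfect silencing is invisible, and dividing only magnifies noise.

To raise p, consider the current leaving a pore. It can act on the overlying cell or leak sideways beneath it. Tighter attachment should reduce that leak, so a surface that cells grip within minutes should deliver better, even after identical centrifugation. This mechanism is plausible but unconfirmed.

Accordingly, deposit about 12 nm of alumina on the polycarbonate by atomic layer deposition at 90 °C. Expect far greater uptake than with bare or PVP surfaces, or, less certainly, fibronectin. Verify this with labelled plasmid at the real delay. Then measure p with a co-expressed reporter at 48 hours, check absolute counts for cell loss, and calculate k for each hairpin.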